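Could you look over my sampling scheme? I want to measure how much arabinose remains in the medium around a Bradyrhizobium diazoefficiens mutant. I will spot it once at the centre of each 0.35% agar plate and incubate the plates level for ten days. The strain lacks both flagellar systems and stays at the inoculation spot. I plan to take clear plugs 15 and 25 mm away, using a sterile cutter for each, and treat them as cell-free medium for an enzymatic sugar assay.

Clear soft agar can conceal millions of viable cells per millilitre when it lies near a swimming colony. That is why plugs from ordinary swim plates should be counted against an uninoculated plate before anyone calls them cell-free.

Your mutant, however, has neither flagellar system and remains where you put it. It cannot send swimmers ahead of the colony or form a dilute swimming edge, and your plugs lie well away from the growth. You can treat them as medium without adding a series of viable counts.

Cut the 25 mm plug first and then the 15 mm plug, keeping the cutters away from the central spot. Weigh each plug, extract them all in the same way and read the extracts against arabinose standards. Include agar from an uninoculated plate of the same batch, incubated alongside, to establish the concentration without bacterial consumption. Arabinose diffuses toward the colony as it is used, so the two distances should be reported separately.

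Go ahead as planned, and interpret the readings as sugar remaining in the medium.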